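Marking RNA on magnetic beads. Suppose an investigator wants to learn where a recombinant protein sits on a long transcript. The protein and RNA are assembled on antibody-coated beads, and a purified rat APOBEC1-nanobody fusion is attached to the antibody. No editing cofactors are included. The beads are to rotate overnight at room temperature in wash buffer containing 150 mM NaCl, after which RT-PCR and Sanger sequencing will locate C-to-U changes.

Leaving beads in their wash buffer is standard practice, but here it risks a blank trace from a properly assembled complex. Purified rat APOBEC1 fusions without cofactors can show no Sanger-detectable editing at 75 mM NaCl or at 25 °C. This is known from one nanobody fusion on one RNA, and laboratories report differing results, so each bead system needs its own check.

Bind and wash in cold saline buffer as normal. Then rinse twice in cold editing buffer (20 mM Tris pH 7.5, 20 mM NaCl, 5 mM DTT and 0.2 U/µL RNase inhibitor), draining well to remove trapped salt. Resuspend in the same buffer and rotate for 16 hours at 37 °C.

In parallel, incubate duplicate aliquots at 20, 75 and 150 mM NaCl at 37 °C and at 20 mM at 25 °C, with a no-enzyme control. Cold saline may not stop the enzyme entirely, so if timing matters, deep-sequence beads stopped straight after binding.

If editing persists in saltier or cooler conditions, choose whichever working condition suits the complex. Otherwise, retain the warm, low-salt incubation.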